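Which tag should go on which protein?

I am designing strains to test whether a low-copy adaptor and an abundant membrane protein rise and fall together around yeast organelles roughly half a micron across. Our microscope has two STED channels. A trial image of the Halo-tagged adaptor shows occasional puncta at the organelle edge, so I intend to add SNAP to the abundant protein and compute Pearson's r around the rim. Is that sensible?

I would give Halo to the abundant protein and GFP to the adaptor. Only some self-labelling tags acquire dye, and each STED spot samples few molecules. Your puncta establish where the adaptor lives, but the gaps between them are largely accidental.

That noise shrinks the answer: observed r ≈ true r × √(q1 × q2), where each q is the real fraction of a channel's profile variance. Even with a perfect marker, an adaptor q of 0.25 halves r.

Image the marker by STED with silicon rhodamine, since Halo tends to label more densely than SNAP. Capture GFP confocally beforehand and check registration. Trace each rim in STED, sample both channels along it, and calculate r. Report the distribution with adaptor brightness, and compare it with circularly shifted profiles.

You will measure co-distribution at about 250 nm, so low values from smaller or dim organelles cannot establish independence. The case for GFP rests on how the signals look, so pilot it against your Halo adaptor strain at the lowest expression.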